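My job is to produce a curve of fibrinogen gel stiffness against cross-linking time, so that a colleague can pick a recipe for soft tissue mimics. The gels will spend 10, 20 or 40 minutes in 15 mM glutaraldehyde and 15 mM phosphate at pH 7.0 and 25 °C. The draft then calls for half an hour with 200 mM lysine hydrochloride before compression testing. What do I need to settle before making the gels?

My time axis depends on when cross-linking ends, and the draft assumes that plenty of lysine ends it at once. I can't assume that. In protein-free solution under these conditions, the salt accompanying lysine hydrochloride slows formation of the colored product. The fastest dose is about 50 mM, while 200 mM trails even 20 mM. That ranking isn't established inside gels, so I won't claim that 200 mM would make them stiffer, but I have no reason to expect a quicker stop from it.

I'll use 50 mM from a stock adjusted to pH 7.0. Even then, solution color indicates that about a quarter of the glutaraldehyde is left after 30 minutes. This is a big matter for my shortest treatment, whose quench lasts three times as long as its nominal cross-linking.

I'll hold every quench at 25 °C for the same duration, try a wash straight afterward, and keep the delay before compression constant. My colleague will get stiffness plotted against totals of 40, 50 and 70 minutes, each labeled as including a 30-minute partial quench.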